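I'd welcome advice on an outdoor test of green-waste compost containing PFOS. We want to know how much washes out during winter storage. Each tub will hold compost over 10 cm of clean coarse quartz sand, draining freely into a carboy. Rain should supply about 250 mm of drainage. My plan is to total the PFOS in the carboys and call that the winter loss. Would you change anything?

Yes, plan to extract the sand too. Under contaminated topsoil, a thick, steadily irrigated bed of drained sand holds PFOS back, so that the main breakthrough is months in coming. The size of that delay isn't established for a thinner bed under intermittent rain like yours. Assume that yours stores some, leaving the carboys short of the true loss.

Before filling the tubs, make two small copies of the outlet and put 10 cm of sand in one. Supply both with the same PFOS solution, matched to your compost leachate's concentration, at the unsaturated flow per area you expect outdoors. Measure how many more millimetres must drain before PFOS breaks through the sand.

If that is an appreciable part of 250 mm, start by trying a shallower layer, or none, under a little compost. Treat this as a test, since it could let PFOS-laden particles through or change how wet the compost stays, and check both.

In spring, measure PFOS in compost, sand and collected water, and compare their sum with the starting amount. Record the winter loss as what the carboys and the sand contain together.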